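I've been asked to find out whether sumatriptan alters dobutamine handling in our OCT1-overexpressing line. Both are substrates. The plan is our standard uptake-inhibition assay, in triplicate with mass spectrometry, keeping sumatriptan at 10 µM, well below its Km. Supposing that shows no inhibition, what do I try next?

I'd be judging a rivalry in one setting when it might occur in another. Competitors divert a shared protein according to conditions where they meet it. The DNA-detecting enzyme Cas12a can be fast in clean buffer yet slow amid unrelated DNA, probably because it lingers on decoys.

Sumatriptan that gets inside might similarly detain OCT1. An entry assay could lead me to declare no interaction while exit is impeded.

Efflux comes next, then. At this dose sumatriptan roughly doubles retained dobutamine within two minutes, so neither low occupancy nor uninhibited uptake is reassuring. I'll keep any negative inhibition values, since they mean extra accumulation. Then I'll load 1 µM dobutamine for an hour, wash twice, and compare sumatriptan with buffer at zero, 30 seconds, and 2, 5 and 10 minutes.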